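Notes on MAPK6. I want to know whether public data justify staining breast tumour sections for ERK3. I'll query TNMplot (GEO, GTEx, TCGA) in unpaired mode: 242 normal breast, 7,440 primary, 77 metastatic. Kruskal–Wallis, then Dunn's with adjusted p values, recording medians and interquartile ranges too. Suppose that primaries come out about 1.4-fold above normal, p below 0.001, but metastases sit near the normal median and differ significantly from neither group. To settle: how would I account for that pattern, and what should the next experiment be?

TNMplot pools bulk RNA measurements, and unpaired mode compares groups of mostly different people. Individual variation widens each distribution, but with 242 normals and 7,440 primaries it largely averages out, and the rank test already allows for that scatter. It is not a plausible source of a 1.4-fold shift at this p value.

I would read the result as modestly higher MAPK6 RNA in primary tumour tissue, probably with considerable overlap between groups. The metastatic median is much less precise, resting on 77 samples from potentially varied organs. Since it differs from neither group, it shows neither that expression returns to normal nor that it stays raised.

That is enough to justify staining, which will show whether the protein rises and in which cells. Next I'll run ERK3 immunohistochemistry on primaries with adjacent normal ducts and lobules, using an antibody validated on knockdown cell pellets. I'll score epithelial staining blind, record subtype, and include matched metastases where available.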